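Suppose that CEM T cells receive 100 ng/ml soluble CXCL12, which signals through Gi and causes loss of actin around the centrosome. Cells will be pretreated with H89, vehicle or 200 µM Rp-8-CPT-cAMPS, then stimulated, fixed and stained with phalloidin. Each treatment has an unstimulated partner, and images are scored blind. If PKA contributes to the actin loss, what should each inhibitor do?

Begin by asking whether either drug must compete with a molecule whose level changes on stimulation. When two molecules contest a site, raising one increases the amount needed of the other. A stimulus can therefore weaken the very inhibitor used to study it.

H89 competes with ATP, but the Rp compound competes with cAMP. Roughly, its IC50 = Ki × (1 + [cAMP]/Ka), where Ki is the inhibition constant and Ka is the cAMP level giving half-maximal activation. The direction of the cAMP change cannot be deduced from Gi coupling. In these cells CXCL12 raises it within seconds, partly by way of calcium. Expect H89 to reduce actin loss and the antagonist to fail, probably because it is outcompeted. A reader who trusts the more selective drug would mistakenly exclude PKA.

An antagonist that fails under strong stimulation can work when the stimulus is three- to fourfold weaker. Before attributing the difference to off-target effects of H89, repeat with 25 ng/ml CXCL12, keeping the antagonist at 200 µM for 30 minutes. Verify that vehicle cells still lose actin. Measured against its own unstimulated partner, the antagonist group should now show a smaller loss.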